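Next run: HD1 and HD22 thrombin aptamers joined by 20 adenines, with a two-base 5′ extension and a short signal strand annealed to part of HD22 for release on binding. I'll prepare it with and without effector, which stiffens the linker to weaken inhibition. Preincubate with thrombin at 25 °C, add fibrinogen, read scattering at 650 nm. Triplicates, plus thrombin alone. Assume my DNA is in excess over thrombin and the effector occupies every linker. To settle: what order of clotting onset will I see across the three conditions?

I start from what produces the scattering: thrombin has to engage fibrinogen through exosite I, which HD1 blocks. HD22 binds exosite II and mainly acts as an anchor, holding HD1 at a high local concentration. A flexible linker lets both bind together, whereas a duplex linker, roughly 7 nm long, makes that harder.

Could the added bases or signal strand spoil this? A two-base overhang leaves the quadruplex-forming guanines intact, so I would expect a modest affinity change at most. The signal strand does compete with HD22 folding, but it is short and designed to be displaced, and binding through HD1 should help that along. It would have to keep HD22 almost permanently shut to erase the bivalent advantage. Since both preparations carry it, a somewhat narrower switching range is much likelier than a changed order.

I also wonder whether excess DNA hides the switch, because stiffened constructs can still inhibit through HD1 alone. At concentrations far above HD1's own dissociation constant, both DNA samples could clot very late. Excess over thrombin does not by itself imply that, though, and the flexible construct should still leave less enzyme free.

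I expect thrombin alone to clot first, the construct with effector second, and the construct without effector last. The effector should restore only part of the activity, leaving a delay relative to thrombin alone. If neither DNA sample clots within the recording, I would lower the DNA concentration or read for longer.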